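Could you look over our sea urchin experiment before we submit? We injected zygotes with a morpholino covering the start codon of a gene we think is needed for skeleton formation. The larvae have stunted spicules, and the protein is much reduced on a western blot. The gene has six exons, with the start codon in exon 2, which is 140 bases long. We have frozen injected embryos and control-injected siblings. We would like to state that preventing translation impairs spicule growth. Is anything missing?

Run RT-PCR from exon 1 to exon 3 on embryos given the dose that stunted the spicules. Exon 2 is internal, and a morpholino bound within an internal exon can make the cell skip it, even when the target includes the start codon. A message lacking your exon 2 would lose its normal start site, so the blot could look exactly as it does now. Skipping would give a product 140 bases shorter than normal, alongside the normal band if the effect is partial.

Then complete the check as follows.

1. Align all 25 target bases with genomic sequence, amplifying the locus if the assembly is doubtful. If the target runs into a neighbouring exon, count the uninterrupted matches on both sides. Roughly 12 can be enough to leave the intervening intron in place, although evidence for this is sparse and its frequency is unknown.

2. Inspect the gel for longer products as well. A retained intron adds its full length to the amplicon. If that would be too long to amplify, pair an exon primer with one inside the intron.

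3. Accept a longer band only if it persists after DNase, requires reverse transcriptase and is stronger than in the control siblings. Contaminating DNA and unprocessed RNA give the same size. Sequence any new product and examine it for early stop codons.

4. Measure the normal transcript by qPCR relative to a stable reference. Faulty messages may be degraded, so their bands can understate the damage.

5. Reproduce the spicule defect with a second oligo that does not overlap the first, and examine splicing of closely related genes.

If the normal transcript is undiminished and nothing abnormal appears, your translation claim is reasonable. Otherwise, report the RNA change as a possible contributor to the protein loss.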